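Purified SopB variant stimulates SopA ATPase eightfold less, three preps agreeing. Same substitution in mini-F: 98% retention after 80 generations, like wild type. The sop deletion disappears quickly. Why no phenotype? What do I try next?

Most likely, an eighth of normal stimulation is enough when sopAB sits beside sopC, a layout that can hide substantial defects. Retention is also insensitive near its ceiling: 98% after 80 generations is about 0.025% loss per generation, where a severalfold difference can hide in counting error.

Next, supply sopAB from a pSC101 vector to a mini-F carrying sopC but no sopAB or killing system. This can amplify mutant loss a hundredfold or more, though why is unsettled. Use a lac promoter in a host lacking LacI, check that wild type fully stabilises and empty vector does not, and select only for the supply vector. Grow in minimal glycerol medium, where fewer copies per cell should make partition more demanding. Report both layouts, since these rates do not estimate natural loss.

Your deletion argues against backbone stabilisation, but check the variant for raised copy number by qPCR and altered Sop levels by western blot.

If it stays stable, the defect may shrink in cells, where SopB is concentrated at sopC. Titrate both SopB proteins in the ATPase assay with nonspecific DNA, with and without sopC. Convergence at high SopB points to weaker affinity, while a lower plateau points to impaired activation. You can also compete the variant against a differently marked wild-type strain, or image tagged SopA and plasmid foci, since dynamics and spacing can change without loss.

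Finally, build a variant with no detectable stimulation that still binds sopC and SopA. If it is stable in both layouts, question whether the stimulation you measure is needed under these conditions.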